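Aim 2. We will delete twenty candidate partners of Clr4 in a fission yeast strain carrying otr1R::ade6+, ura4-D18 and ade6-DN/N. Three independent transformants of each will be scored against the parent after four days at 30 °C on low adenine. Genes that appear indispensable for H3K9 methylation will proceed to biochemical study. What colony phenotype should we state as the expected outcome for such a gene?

Review: This paragraph has to predict an absolute value for a reporter several steps removed from the process of interest. The logic of a reporter gives the direction of change, but seldom where the change stops. That depends on the host, and a success criterion borrowed from another host may be one that even a perfect hit cannot meet.

The tempting prediction is "white." If you write that, an indispensable partner could be dismissed as a minor contributor for giving pink colonies, while a gene affecting transcription, protein folding or pigment formation goes forward in its place.

I would expect pink. Complete loss, as in clr4∆, is faint pink to nearly white with ade6-m210, but can be distinctly pink with ade6-DN/N. This is an observation with no established mechanism, and the evidence across labs is mixed, so include a preliminary plate of your own.

I suggest this wording: "We expect indispensable genes to match a clr4∆ control carrying ade6-DN/N and grown on the same plate. Paler colonies will not be scored as more complete loss, and will be examined separately by RT-qPCR of the reporter. Matching strains will advance if H3K9me2, normalized to act1, falls to background at both dg and tlh."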